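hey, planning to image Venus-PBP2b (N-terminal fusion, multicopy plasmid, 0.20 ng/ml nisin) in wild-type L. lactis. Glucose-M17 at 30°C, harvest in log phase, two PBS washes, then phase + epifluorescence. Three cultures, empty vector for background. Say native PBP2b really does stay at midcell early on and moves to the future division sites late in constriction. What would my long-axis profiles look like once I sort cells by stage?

Let's start with what glows. If Venus were cleaved off, we would get diffuse cytoplasmic signal, and most of it would have to be free to hide a band. That is unlikely for a stable fluorescent protein on the cytoplasmic N terminus, across the membrane from the catalytic domain. Native PBP2b is still present to build the wall, and the fusion need not be catalytically active to localise. An anti-GFP blot would check its integrity.

We could also saturate recruitment sites with a multicopy plasmid, but 0.20 ng/ml nisin is modest induction, assuming our strain carries the required nisRK. We would expect some general membrane fluorescence, lowering contrast without moving the peaks. Strong overproduction would probably also show up as altered shapes in phase contrast.

So, after subtracting background and normalising length, we should see one peak near 0.5 in newborn and elongating cells, persisting into early constriction. Late in constriction, that peak should fade as two rise near 0.25 and 0.75, the equators of the future daughters. Transitional cells may show three peaks or a broad plateau, and each newly separated daughter should again have one central peak.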